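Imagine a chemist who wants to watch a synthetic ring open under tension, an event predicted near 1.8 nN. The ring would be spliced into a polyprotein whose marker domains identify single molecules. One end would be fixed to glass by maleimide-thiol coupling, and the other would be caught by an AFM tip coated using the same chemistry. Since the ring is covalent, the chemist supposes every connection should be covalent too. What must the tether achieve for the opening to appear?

Links in series carry equal tension, so the tether detaches when any one fails. Seeing the ring open thus requires every link to outlast it, which covalent pickup cannot guarantee. For GB1 and Cpe0147 C1 polyproteins on these anchors, bench experience is that reversible Fgβ/SdrG exceeds 2 nN while SpyTag/SpyCatcher reaches less, though the constructs also differ. We assume this order holds for the hybrid, and that needs checking. Choose Fgβ/SdrG, and confirm in a pilot that single tethers can pass 1.8 nN before calling the ring unreactive at that force.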